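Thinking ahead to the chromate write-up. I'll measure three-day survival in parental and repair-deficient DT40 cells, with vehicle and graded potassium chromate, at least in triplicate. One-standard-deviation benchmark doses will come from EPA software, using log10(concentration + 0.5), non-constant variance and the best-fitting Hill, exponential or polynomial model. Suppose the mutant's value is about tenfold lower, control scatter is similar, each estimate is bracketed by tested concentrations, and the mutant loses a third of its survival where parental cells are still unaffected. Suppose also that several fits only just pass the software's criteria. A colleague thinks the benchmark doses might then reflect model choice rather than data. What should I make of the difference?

The mutant is substantially more sensitive to chromate, by roughly tenfold, consistent with the missing repair function protecting against chromate damage. Model choice matters most when a benchmark dose is extrapolated, but both of mine would lie between tested concentrations, where the data constrain the curves. Marginal fits might shift an estimate by perhaps twofold, as a rough guess, which would not erase this gap. Similar control scatter means that both benchmarks represent comparable drops in survival. Most directly, the mutant loses a third of its survival where parental cells are unaffected, and that observation needs no model. I'll report both doses in concentration units, with confidence limits and the survival curves.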